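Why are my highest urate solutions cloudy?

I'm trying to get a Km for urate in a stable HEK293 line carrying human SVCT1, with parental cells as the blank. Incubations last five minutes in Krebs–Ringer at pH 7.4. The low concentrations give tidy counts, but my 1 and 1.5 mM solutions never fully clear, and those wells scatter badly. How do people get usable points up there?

You've hit urate's solubility limit, so make the entire series at pH 10 with 20 mM CAPS. You might calculate that ionisation and alkaline stress would leave under half the activity, but that reasoning fails for SVCT1. Over five minutes, it retains roughly all its urate uptake, for unknown reasons.

Modest changes haven't been excluded, so check 10 µM labelled urate at both pH values first, keeping sodium equal and subtracting each parental blank. Proceed if the ratio is near one and the cells are intact, and state the pH alongside your Km.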